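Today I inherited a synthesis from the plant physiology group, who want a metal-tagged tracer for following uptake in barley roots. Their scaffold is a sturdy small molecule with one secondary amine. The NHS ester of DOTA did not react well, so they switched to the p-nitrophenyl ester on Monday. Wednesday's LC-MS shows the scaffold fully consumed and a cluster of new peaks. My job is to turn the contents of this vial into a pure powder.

Before booking the HPLC, I should find out how many of those peaks are really tracer. This coupling can leave extra p-nitrophenyl groups attached to the DOTA, and cutting out just the expected peak would throw those molecules away.

I will add 386.18 to the scaffold's mass, then add 121.02 once, twice and three times, and extract the ions for all four species. The heavier ones should be retained longer on C18. If I find none, no extra step is needed.

If they are there, the vial gets stirred at 70 °C for 3 hours to convert them into the plain conjugate. Order matters here: evaporation and TFA must wait, as the base should help the cleavage. Nobody has told me how the scaffold handles warm base, so a few microliters go first.

I will judge completion by the heavier ions disappearing as the tracer peak rises, extending the heating an hour at a time provided nothing decomposes. I cannot promise a particular improvement, but my before-and-after traces will show it. Solvent removal, preparative C18 and freeze-drying come last.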